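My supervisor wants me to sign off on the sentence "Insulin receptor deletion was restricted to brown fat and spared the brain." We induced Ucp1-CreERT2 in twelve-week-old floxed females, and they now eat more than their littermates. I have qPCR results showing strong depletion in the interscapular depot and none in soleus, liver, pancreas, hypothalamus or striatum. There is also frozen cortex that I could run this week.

The words "spared the brain" rest on two regions, and neither tests the choroid plexus. Ucp1-CreERT2 can recombine in a small fraction of cells there while a panel like ours stays flat. The plexus also expresses the insulin receptor, so I cannot dismiss it when interpreting feeding. Running cortex would leave the same gap.

I want a tdTomato reporter cross to decide what we dissect next. I will induce twelve-week-old females under our dosing and housing conditions, alongside Cre-negative and oil-only controls. After a broad fluorescence survey of the organs, I will examine sections, taking care to retain the plexus in the ventricles. Each labeled structure then gets its own PCR for the excised receptor allele in our knockouts. If the plexus is positive, we should see whether deletion targeted locally to brown fat reproduces the overeating.

Today I will replace the sentence with the tissues actually tested and add that sparse choroid plexus reporter labeling has been described but was not assessed here. That evidence is limited and shows neither receptor loss nor an effect on appetite.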